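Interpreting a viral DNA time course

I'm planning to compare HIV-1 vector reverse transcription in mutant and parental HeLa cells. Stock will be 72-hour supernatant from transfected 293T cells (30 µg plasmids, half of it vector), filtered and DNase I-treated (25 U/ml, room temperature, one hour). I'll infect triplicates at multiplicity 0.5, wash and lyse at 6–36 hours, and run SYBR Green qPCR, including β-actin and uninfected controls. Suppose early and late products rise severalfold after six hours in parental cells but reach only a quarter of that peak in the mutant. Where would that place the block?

It would place the block at or before early reverse transcription, meaning entry, handling of the incoming core, or the initiation or survival of the first DNA products. Early and late products fall by the same factor, so there is no sign of an additional defect in elongation.

Some plasmid could survive DNase treatment and amplify with these primers, but it wouldn't increase after washing, and neither would reagent contamination. The severalfold parental rise therefore reflects new synthesis. Both lines also receive the same stock, so residual plasmid would add a similar background and, if anything, understate the deficit. The mutant accumulates roughly fourfold less viral DNA, starting from the earliest step you measure.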